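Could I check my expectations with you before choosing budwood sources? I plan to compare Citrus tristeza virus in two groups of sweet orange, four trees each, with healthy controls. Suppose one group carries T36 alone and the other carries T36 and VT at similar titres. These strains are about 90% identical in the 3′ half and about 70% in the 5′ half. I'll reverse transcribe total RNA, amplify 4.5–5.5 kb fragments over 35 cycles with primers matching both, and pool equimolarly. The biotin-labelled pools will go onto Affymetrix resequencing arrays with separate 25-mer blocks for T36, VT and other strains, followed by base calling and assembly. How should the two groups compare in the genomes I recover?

Cross-hybridisation could make T36 alone look mixed, so consider how many probes it would fit. With evenly scattered differences, roughly 7% of 25-mers match perfectly at 90% identity, and about 0.01% at 70%. Conserved stretches and tolerated mismatches raise both figures, but T36 should still light the VT block only in patches, mostly 3′. Mimicking VT would require near-continuous calls across its 5′ half.

Your PCR may also plateau by roughly cycle 25–30, after which unfinished strands can prime on the other strain and form chimeras. However, the array reads short fragments independently, so reshuffling them barely changes the signal. It also means the array cannot establish linkage.

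Finally, equimolar pooling balances amplicons, not strains. A 2% efficiency advantage compounds to at most twofold over 35 cycles, whereas losing a strain would probably take tenfold or more, which is unlikely with matching primers.

Expect one nearly complete T36 genome from each singly infected tree, both T36 and VT from each mixed tree, and no assembly from healthy controls. The mixed genomes should separate cleanly in the 5′ half, with some ambiguous 3′ calls where both strains bind the same probes. Choose budwood as planned, but don't interpret those ambiguities as recombination.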